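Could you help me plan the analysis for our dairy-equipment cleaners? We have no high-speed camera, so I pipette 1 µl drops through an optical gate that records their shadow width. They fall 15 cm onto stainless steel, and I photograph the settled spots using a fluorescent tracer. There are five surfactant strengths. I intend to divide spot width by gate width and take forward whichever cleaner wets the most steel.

Your gate sizes pipetted surfactant drops by their shadows, so it cannot distinguish liquid from enclosed air. Stronger cleaners may carry bubbles more often, read wider, and earn lower ratios despite leaving larger spots.

Base the choice on the photographs. Keep the dose, fall and photographic delay constant, measure each spot's area A, and order the cleaners by it. Note what each increase in strength contributes. Should you need a unitless figure, use √(4A/π)/Dₗ, where Dₗ = (6V/π)^(1/3), or 1.241 mm for your dose.

Keep the gate as a diagnostic. Run a surfactant-free blank, then flag readings, D₀, that exceed Dₗ by more than the blank's scatter. Their implied air fraction is 1 − (Dₗ/D₀)³. The bubble explanation rests on sparse observations in leaf wetting, so take close-ups of drops at the tip, and weigh a batch if oversized ones appear clear. Check that the winner still leads among bubble-free drops, as bursting can widen spots. Cleaning performance will need its own test.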